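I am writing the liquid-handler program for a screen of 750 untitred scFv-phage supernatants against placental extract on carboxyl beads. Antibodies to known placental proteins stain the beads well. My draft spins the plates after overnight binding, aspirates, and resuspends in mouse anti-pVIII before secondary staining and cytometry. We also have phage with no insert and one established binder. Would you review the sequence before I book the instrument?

Delete the first spin and aspiration. Even without a wash, removing the supernatant can make background higher and more erratic toward 10^10 phage/mL, because nonspecifically attached particles get labelled. Your strongest producers could then become false hits. Phage left in solution are thought to capture the excess antibody, though this has not been tested.

Program the robot to dispense anti-pVIII into the overnight mixtures to 1 µg/mL. It should shake them for an hour at room temperature, pellet at a speed suited to your plates, aspirate and perform one PBS wash. Next comes fluorescent anti-mouse at about 4 µg/mL, followed by acquisition of 10,000 events per well.

Reserve a pilot plate, because this advantage may not carry over to every system. Run your no-insert phage from 10^8 to 10^10/mL through both the direct-addition and wash-first programs. Adopt the one whose background shifts and scatters least, and verify that your established binder still stands out. Raising the antibody concentration could erase the benefit and would need another pilot.

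Flag geometric means at least twice the average no-insert value for titration, sequencing and placental immunohistochemistry.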